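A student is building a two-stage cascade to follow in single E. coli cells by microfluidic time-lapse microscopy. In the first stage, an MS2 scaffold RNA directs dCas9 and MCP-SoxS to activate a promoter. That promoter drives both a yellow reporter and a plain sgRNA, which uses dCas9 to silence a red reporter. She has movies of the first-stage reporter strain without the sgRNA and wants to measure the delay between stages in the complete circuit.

Guides in one cell draw on a common dCas9 pool, and plain sgRNA appears to capture it more effectively than MS2 scaffold RNA does.

**Why might her measured delay mislead?**

As the sgRNA accumulates, it can displace the activator that drives its own production. The delay would then reflect unintended feedback. This competition needs no DNA target, and imaging single cells does not remove it.

**What should she change?**

She should give both guides the same scaffold, such as b2 with one 3′ MS2 hairpin. The activator belongs about 81 bases upstream of its transcription start. The repressor belongs downstream of the red promoter, where it blocks transcription despite recruiting SoxS. She needs enough MCP-SoxS for both, moderate guide expression and little leak.

**How can she check it?**

Evidence across labs is mixed, so she should test separately inducible versions with neither guide, each alone and both on. Inducing a targetless second guide should leave yellow unchanged. If yellow dims, she should reduce that guide's expression and confirm that the real repressor still silences red.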